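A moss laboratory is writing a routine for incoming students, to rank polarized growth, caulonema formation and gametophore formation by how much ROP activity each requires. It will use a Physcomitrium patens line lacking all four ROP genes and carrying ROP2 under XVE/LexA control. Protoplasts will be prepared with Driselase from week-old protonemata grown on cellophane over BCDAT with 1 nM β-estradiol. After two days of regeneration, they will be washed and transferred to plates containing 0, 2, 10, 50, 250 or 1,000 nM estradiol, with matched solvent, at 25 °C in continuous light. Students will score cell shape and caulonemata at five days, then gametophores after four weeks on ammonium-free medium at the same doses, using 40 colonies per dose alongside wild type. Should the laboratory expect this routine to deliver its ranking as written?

The ranking needs the three processes to appear at different doses, so I want to know whether anything blurs those thresholds or puts them outside the series.

Solvent is matched, and wild type controls for effects of estradiol itself. Driselase strips the wall and forces cells to repolarize, but does so equally at every dose. Ammonium suppresses caulonemata, though wild type will show whether the five-day plates permit them. Leftover ROP2 could support some early growth after washing, but the zero-dose plates should expose that. Estradiol might decline over four weeks in the light, although nothing here shows that it would decline enough to reorder the results.

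That leaves the 1 nM estradiol in the starting culture. It is there to provide material, but it is also a dose-response result. Moss without ROP grows as clumps of round cells, whereas protonemata are made by polarized tip growth. If this line makes protonemata at 1 nM, then that dose, together with any leaky expression, already supports one of the processes being ranked. Yet the lowest nonzero test dose is twice as high, and the rest run up to a thousand times as high.

So I expect polarized growth to be present already at 2 nM, with its threshold unresolved. The ranking could still emerge if caulonemata and gametophores each need substantially more, but nothing stated establishes that. There is a real risk that two or all three appear together at the first dose, and 40 colonies per dose cannot break that tie.

I would not rely on the routine as written. I am confident the series starts too high to resolve the onset of polarized growth, though less sure where the other thresholds lie. Before handing it to students, I would pilot it with added doses of 0.01, 0.03, 0.1, 0.3 and 1 nM.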